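Picture a histogram with two sharp peaks, half a cycle apart. It shows when a thalamic neuron fires during rhythmic stimulation of the cerebellum. Average those opposite timings, and they cancel, so your tightly driven cell appears unresponsive.

Now picture bacteria exposed to a metal. Their early growth rate may hardly move, because a higher maximum speed offsets a poorer apparent affinity for food. You find the effect by estimating those quantities individually. Both times, combining has erased the signal.

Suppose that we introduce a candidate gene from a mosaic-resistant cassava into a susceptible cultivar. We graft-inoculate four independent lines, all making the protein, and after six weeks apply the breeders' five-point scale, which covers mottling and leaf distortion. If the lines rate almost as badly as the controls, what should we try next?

Notice that we too have made two things into one. Mottling and distortion needn't oppose each other as those peaks do. One need only persist to keep the rating high, and we might abandon a useful gene.

So look again before building another construct. In Arabidopsis, a single transferred gene can reduce virus tenfold or more and suppress yellowing, with curling barely changed. Whether cassava does this needs checking. Score mottling and distortion separately and blind, compare each with susceptible controls, and measure viral DNA. If one symptom improves, name it in advance of a repeat experiment. Should it fall again along with viral load in independent lines, you have resistance, even without the donor's clean leaves.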